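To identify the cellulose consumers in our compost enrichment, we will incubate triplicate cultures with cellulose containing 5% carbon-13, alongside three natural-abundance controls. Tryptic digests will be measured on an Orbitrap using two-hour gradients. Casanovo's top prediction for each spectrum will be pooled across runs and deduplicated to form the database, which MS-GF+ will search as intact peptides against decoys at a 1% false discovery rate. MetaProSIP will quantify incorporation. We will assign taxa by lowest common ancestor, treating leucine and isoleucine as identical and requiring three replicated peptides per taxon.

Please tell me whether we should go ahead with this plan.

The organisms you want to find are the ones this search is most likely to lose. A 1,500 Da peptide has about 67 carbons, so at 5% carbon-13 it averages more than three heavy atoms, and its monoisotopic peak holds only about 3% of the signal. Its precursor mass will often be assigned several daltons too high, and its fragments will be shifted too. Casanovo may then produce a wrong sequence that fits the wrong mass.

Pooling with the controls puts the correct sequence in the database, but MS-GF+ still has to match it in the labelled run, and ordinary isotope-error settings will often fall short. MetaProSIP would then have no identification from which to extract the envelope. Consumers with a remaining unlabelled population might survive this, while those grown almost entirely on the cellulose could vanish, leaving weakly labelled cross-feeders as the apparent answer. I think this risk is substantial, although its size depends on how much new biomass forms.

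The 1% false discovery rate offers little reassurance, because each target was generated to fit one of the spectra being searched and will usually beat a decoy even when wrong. What happens to the correct sequence when a wrong one wins its spectrum? The search keeps one best match, so a same-mass variant with a few residues changed can displace the real peptide even when both are in the database. Its label then goes to the wrong taxon or to none. Discarding that match afterwards won't restore the true one, and a tighter decoy threshold won't remove a high-scoring error. Doubtful predictions therefore need to be excluded before the search.

I would run the cultures but filter the pooled predictions strictly, starting with Casanovo scores above about 0.99. That figure is only a starting point, since strictness also discards true peptides. Repeat the full search at several stringent cutoffs, and keep the one giving the most replicated labelled peptides that match proteins from plausible organisms. To cover the precursor problem, also transfer identifications from the natural-abundance runs by aligned retention time. Then apply MetaProSIP and your taxonomic rules as proposed.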